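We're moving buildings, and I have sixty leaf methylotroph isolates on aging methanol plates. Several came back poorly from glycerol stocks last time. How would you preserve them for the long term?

I'd make fresh frozen stocks in two cryoprotectants and test recovery before the move. Restreak now, since old inoculum is a common reason for poor survival, and check purity. Try R2A with methanol for any that struggle.

Grow each to late exponential phase in mineral medium with about 0.5% methanol, or scrape young plates if they clump. Resuspend densely in fresh medium, at an OD of roughly 5, and freeze one set in 5 to 8% DMSO and another in 15 to 20% glycerol. DMSO often suits methylotrophs that recover poorly from glycerol. Make at least three vials of each, cool them in a controlled-rate container and store at minus 80, with a master set in liquid nitrogen vapor if available. Batches of ten to fifteen isolates keep this manageable.

After a week, thaw one vial of each quickly at 30 degrees and plate on both methanol medium and R2A. Allow two weeks for slow growers. Include a few micromolar lanthanum if they were isolated with it, as some need lanthanides to use methanol.

Move duplicate sets separately on dry ice, and keep fresh slants at 4 degrees until you've confirmed recovery in the new building. For irreplaceable isolates, freeze-drying or a culture collection deposit adds protection against freezer failure.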